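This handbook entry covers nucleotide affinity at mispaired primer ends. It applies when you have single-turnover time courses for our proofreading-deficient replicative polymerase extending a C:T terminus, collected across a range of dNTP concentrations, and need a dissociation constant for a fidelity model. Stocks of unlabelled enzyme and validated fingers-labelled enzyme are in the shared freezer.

The customary shortcut equates the rate midpoint, K½, with net Kd because chemistry is slow. It can understate affinity by severalfold or even tenfold, perhaps because a second nucleotide stimulates incorporation. Support comes from just one polymerase and mismatch, so verify each case.

1. Titrate fluorescence with excess dideoxy-primed DNA, starting well under K½ and correcting for dilution and inner-filter effects. This essential step isolates binding from chemistry.
2. Fit stopped-flow rates at constant free magnesium to kobs = kclose[dNTP]/(Kground + [dNTP]) + kopen, to distinguish initial binding from closure.
3. Measure release using excess unlabelled enzyme on extendable DNA as a trap. Consistency requires that it equal kopen and that Kground/(1 + kclose/kopen) reproduce step 1.
4. Collect matched fluorescence and quench data with a normal primer, since removing the hydroxyl can change binding.
5. Fit globally and inspect confidence contours. Try nucleotide activation if a gap remains, because equilibrated conformations cannot explain one.
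6. Compute any branch's flux to judge its physiological relevance.
7. Record Kground, net Kd and K½ by primer, as they are not interchangeable.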